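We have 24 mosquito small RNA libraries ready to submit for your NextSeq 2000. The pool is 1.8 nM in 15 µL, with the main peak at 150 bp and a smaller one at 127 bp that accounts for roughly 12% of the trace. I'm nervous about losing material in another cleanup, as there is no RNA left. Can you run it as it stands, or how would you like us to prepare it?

Please send it as it is, but we'd recommend letting us do one size selection before loading. The 127 bp peak is almost certainly adapter dimer, which clusters preferentially and could take well over 12% of your reads.

You have about 27 fmol, and a load needs roughly 15, so we'd quantify by qPCR and reserve enough untouched pool for one run. We'd amplify 2 to 3 µL for four to six cycles, accepting a little bias, then purify by PAGE or Pippin, as beads separate these sizes poorly. If recovery is poor, or you'd rather avoid extra PCR, we can run the original with 5 to 10% PhiX and extra depth.

Please use a low-bind tube and include the trace, kit name, indexes and reads needed per library.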